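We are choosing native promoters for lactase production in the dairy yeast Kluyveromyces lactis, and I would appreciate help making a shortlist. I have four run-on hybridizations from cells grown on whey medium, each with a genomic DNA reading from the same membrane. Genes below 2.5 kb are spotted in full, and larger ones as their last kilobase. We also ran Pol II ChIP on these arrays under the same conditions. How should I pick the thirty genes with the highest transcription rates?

Before choosing, find out how much of each signal depends on gene length. Dividing by genomic DNA handles differences between probes, but in baker's yeast the resulting values still drop with length, while Pol II ChIP drops only slightly. A simple sort could therefore have you cloning ordinary promoters that happen to drive short ORFs. Leveling the jump at 2.5 kb would not prevent this, because the excess slope continues on both sides.

1. Form the run-on/genomic DNA ratio for each membrane, normalize, and average the four replicates. No further division by length is needed.
2. Keep the genes measured in both assays, and standardize each assay's log2 values to z-scores. Call the run-on log2 mean m and its standard deviation s.
3. Split the genes at 2.5 kb.
4. Fit z against ORF length by lowess for each assay in each group, giving four curves. Use a 20% span, or more if they wobble.
5. At each gene's length, read off B = run-on curve − ChIP curve for its group. This is the crucial quantity, since ChIP involves no run-on labeling and the excess is treated as artifact. Smoothing keeps individual genes' stalled polymerases from being carried into your rates.
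6. Inspect the fold error, 2^(B × s). The approach rests on one baker's yeast platform, and if your values stay near 1, you need no correction.
7. Otherwise, calculate rate = 2^[(run-on z − B) × s + m] and take the top thirty.
8. Verify that the new length trend matches ChIP without an extra step at 2.5 kb. Where independent Pol II or H3K36me3 data exist, compare Spearman correlations before and after.

These estimates take ChIP's trend as genuine and elongation speed as uniform. Double-stranded spots also detect antisense transcription, so confirm your favorite promoters with a reporter.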